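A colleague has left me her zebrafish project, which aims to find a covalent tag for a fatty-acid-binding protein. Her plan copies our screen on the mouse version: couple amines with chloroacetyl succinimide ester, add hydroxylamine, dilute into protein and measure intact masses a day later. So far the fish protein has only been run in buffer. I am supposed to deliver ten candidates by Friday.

What catches my eye is that the fish protein has never met hydroxylamine. That quencher can erase an intact-protein signal, and tolerance in the mouse version doesn't transfer reliably. I'll spend a day incubating it under screening conditions with DMSO, hydroxylamine alone, and amine-free mixtures with and without quencher, comparing raw intensities and adducts. If hydroxylamine weakens the signal and the unquenched blank is mostly unlabelled, I'll leave the quench out. Surviving ester then means watching reagent-only wells, discarding anything that labels repeatedly, and treating Friday's candidates as provisional until retested pure.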